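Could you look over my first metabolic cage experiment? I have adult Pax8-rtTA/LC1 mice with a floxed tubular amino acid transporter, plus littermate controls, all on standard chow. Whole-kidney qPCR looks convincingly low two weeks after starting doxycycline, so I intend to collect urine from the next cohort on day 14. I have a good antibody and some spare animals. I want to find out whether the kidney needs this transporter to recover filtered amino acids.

Move the collection to days 35–36. Your qPCR shows that production has dropped, but existing transporter can survive in tubular cells for weeks. On day 14 you could still have around two thirds of it in cortex, where most amino acids are recovered, and wrongly call it dispensable.

Induce all mice at the same age with 2 mg/mL doxycycline in 2% sucrose on days 0–10, then boost on days 28–30. By day 28, split each genotype between isocaloric 18% and 40% casein. Chow alone may reveal little because the tubule has capacity in reserve. Use days 32–34 for cage training, with food available for 16 hours from lights-off. Run a complete urinary amino acid panel, and finish by taking plasma and kidneys.

Use your antibody on separate cortex and medulla membrane preparations, including those from the final cohort. Subtract the normalized knockout-to-control ratio from one, and look for roughly 90% cortical loss.

I am borrowing this timing from limited LAT4 evidence, so blot your spare animals at weeks two, four and five, and hold a later cage slot.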